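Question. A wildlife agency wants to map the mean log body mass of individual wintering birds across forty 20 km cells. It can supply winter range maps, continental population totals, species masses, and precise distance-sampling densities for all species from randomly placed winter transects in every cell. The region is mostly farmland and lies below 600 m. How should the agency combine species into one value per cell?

Model answer. Large birds are often easier to spot, but distance sampling already corrects for unequal detection.

A subtler issue is that a local average might be weighted with figures from a much larger area. Such weights can add more error than they remove, probably by giving prominence to things that are locally scarce. Population divided by range area, for instance, often matches bird counts less well than equal species weights do.

That difficulty arises only when local abundance has to be guessed. Here it is measured well in every cell, in the right season. The agency should therefore take the ordinary abundance-weighted mean: multiply each species' log mass by its transect density, add the products, and divide by the cell's total density.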